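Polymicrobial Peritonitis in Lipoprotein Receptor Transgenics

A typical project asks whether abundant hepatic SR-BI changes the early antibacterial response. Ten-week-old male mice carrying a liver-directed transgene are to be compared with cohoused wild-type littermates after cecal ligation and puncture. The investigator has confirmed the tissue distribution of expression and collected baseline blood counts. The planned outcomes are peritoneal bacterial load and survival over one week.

These outcomes cannot separate an immune defect from adrenal insufficiency. Despite negligible adrenal transgene expression, such mice may have almost no stored adrenal lipid when healthy and underproduce corticosterone when septic. Evidence remains scant, so verify both against littermates.

Assign animals of every genotype to either vehicle or combined glucocorticoid and mineralocorticoid replacement. Evaluate treatment against the same genotype's vehicle group, since steroids can narrow the survival difference simply by killing more controls. Improved transgenic survival, together with depleted lipid and low corticosterone, supports an adrenal contribution. Lack of improvement directs attention to other mechanisms.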